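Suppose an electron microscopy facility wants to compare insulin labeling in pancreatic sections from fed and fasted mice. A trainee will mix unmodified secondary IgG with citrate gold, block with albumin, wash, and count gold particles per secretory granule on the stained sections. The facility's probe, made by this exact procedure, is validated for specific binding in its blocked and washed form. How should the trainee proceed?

**What should be settled first?** Establish whether the probe binds after its final blocking and washing. Here, the facility's validation already answers that.

**When would the attachment need more attention?** Adsorbed antibody can be undetectable once citrate gold is backfilled with excess PEG-thiol and washed. Findings differ among labs, so such particles need an antigen-binding check. Unless they pass, use a sulfur-terminated PEG linker, which holds roughly half the antibody supplied.

**Should this trainee change anything?** No, because this finished probe is known to work. The trainee should adsorb as usual, stain the sections, and count.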